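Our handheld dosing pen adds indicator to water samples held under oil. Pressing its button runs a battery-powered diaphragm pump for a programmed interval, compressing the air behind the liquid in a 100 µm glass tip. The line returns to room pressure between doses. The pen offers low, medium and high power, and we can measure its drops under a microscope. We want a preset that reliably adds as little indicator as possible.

A dose is the flow accumulated while pressure exceeds the capillary barrier B = 2γ/R, with γ the interfacial tension and R the meniscus radius. Suppose pressure initially grows as kt, where k increases with power. Liquid first moves at t₀ = B/k.

If startup varies by a fraction ε, that moment varies by roughly εB/k. A repeatable pulse must outlast t₀ by comfortably more than this uncertainty. Low power seems the natural choice, but it enlarges both the delay and the margin required. Expect its smallest reliable dose to be about twice as big.

Build the preset on high power, beginning at 10 ms. Measure several drops in oil against a scale and compute V = πd³/6. Trim the interval in 1–2 ms decrements until doses vanish or become irregular, then go back one step and verify with new drops. Choose less power if jetting occurs.

The linear ramp is only an assumption, so check the advantage by sweeping a lower setting too. Recalibrate after changing tips or indicators.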